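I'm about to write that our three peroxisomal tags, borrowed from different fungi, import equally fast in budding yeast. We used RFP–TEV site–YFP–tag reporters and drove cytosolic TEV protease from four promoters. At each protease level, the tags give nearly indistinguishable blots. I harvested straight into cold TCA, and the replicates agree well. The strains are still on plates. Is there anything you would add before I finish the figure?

Hold that conclusion until you have imaged RFP in living cells. Your blots could miss a tenfold difference, because cleavage can continue inside peroxisomes, probably through protease carried in on the reporter. TCA cannot undo that, but RFP's location preserves which event came first.

Pick one protease level that leaves red signal measurable in both compartments. Using YFP to mark peroxisomes, obtain B as their background-corrected RFP brightness over the cytosol's. They fill roughly 0.85% of the cell, so the imported fraction is approximately 0.0085B/(0.0085B + 0.9915). Plot that for each tag, with higher values meaning faster import.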